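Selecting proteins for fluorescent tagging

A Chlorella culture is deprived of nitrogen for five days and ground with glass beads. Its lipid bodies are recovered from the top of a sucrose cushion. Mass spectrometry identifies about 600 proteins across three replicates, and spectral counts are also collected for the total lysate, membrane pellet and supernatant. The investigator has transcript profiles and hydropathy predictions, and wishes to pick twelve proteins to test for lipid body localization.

Begin with how much of each protein the lipid bodies contain. For proteins with at least two peptides and counts in all three replicates, calculate

abundance = (count / length) / sum of (count / length) over the sample.

Average the replicates, then calculate a separate ratio to each control, marking absences.

The most abundant 10% qualify whatever their ratios. Others may enter through exclusive detection, enrichment above tenfold over any control, induction above fivefold, or lipid-related homology. After excluding obvious contaminants, however, fill most of the twelve places in order of abundance. Consistent enrichment settles close calls, but a few places belong to plentiful, unenriched proteins. Induction alone earns no promotion, and a hydrophobic anchor is unnecessary.

Requiring enrichment fails because harshly prepared fractions can leave a true coat protein with ratios near one, while many doubtful trace proteins score highly. Never calibrate on such a marker ratio. If the marker is abundant and staining shows intact droplets, proceed.

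These cutoffs are provisional. Test each fusion against a neutral lipid dye, expecting a minority to match.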